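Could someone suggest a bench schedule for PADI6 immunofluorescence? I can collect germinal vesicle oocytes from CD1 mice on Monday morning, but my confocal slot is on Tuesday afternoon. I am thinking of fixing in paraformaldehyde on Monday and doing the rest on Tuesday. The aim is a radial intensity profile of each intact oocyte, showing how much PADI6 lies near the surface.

The PADI6 pattern in an oocyte can still change after paraformaldehyde fixation. A night in buffer before staining, even at 4 °C, creates a spurious ring at the cortex, and so does a night in primary antibody. Your profiles would then overstate the share near the surface. Elapsed time counts for more than temperature, so the fridge won't rescue your plan.

Same-day staining is the usual choice. Fortunately, for PADI6 in oocytes, a cold hold after the primary preserves the pattern, which suits your booking.

1. On Monday, fix freshly collected oocytes for 30 minutes in 4% paraformaldehyde, then wash them.
2. Permeabilize with 0.5% Triton X-100 for 30 minutes.
3. Give three five-minute washes in PBS with 1% BSA and 0.5% normal goat serum.
4. Go directly into primary for one hour at room temperature. Getting this done promptly is what matters most.
5. Wash out the antibody and keep the cells in buffer at 4 °C overnight.
6. On Tuesday, apply secondary for one hour at room temperature, wash and mount.
7. Take equatorial images, expecting signal throughout the cytoplasm.

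Experience with this artifact is mixed across labs, so test it with spare oocytes from Monday's fixation. Finish and mount one set on Monday, hold a second in buffer for a one-hour primary on Tuesday, and leave a third in primary all night. Image them at identical settings. Rings in only the latter two sets confirm that you need the prompt primary, and no rings means either schedule works for you. A ring in Monday's set calls for paraffin sections or cryosections, which give antibody direct access to the interior, although their different processing can also affect the pattern.

Check separately before borrowing this pause for MATER or embryos. For your experiment, get through the primary on Monday and stop there.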